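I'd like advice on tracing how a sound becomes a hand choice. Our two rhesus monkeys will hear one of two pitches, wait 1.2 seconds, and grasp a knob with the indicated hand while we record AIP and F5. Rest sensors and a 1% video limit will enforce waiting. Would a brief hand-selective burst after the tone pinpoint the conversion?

Ordinarily you'd trust the limit and call that burst selection, but movements that identify the hand can slip under it. They're documented in just one monkey, and whether they cause such bursts is unresolved.

Record motion continuously against a pre-tone reference. For each monkey's accepted trials, test whether a cross-validated linear classifier reads the instruction from cue and delay motion better than with shuffled labels. If not, your reading is reasonable. If so, compare motion-matched trials with equally numerous random ones. Call a burst that only matching abolishes movement-linked, and keep a surviving one as a candidate cue or selection signal.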